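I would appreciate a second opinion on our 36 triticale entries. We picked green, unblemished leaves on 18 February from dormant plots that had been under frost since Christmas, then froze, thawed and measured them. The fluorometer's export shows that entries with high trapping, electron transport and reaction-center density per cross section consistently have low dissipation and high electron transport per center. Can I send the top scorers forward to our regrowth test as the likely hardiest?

Yes, you can. Such rankings become unreliable when leaves are taken just after hardening, before prolonged natural frost, because leaf tolerance then reflects plant survival poorly. The warning sign is that some or all indicators correlate positively with dissipation.

Your leaves came in February after nearly eight weeks of frost, and your indicators all fall as dissipation rises, so there is no reason to resample. Average each indicator by entry, sort from highest to lowest, and put the entries that lead across the indicators into your regrowth test as planned.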